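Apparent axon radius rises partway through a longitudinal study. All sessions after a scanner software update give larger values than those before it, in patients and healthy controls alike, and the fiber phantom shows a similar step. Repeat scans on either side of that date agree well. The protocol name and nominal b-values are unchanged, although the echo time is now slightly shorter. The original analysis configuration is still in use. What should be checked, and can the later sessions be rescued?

Most likely, the update changed the diffusion gradient timings while the analysis still assumes the old ones. If so, the later sessions should be recoverable. The phantom step points to the measurement, and the shorter echo time suggests that the same b-values now come from shorter or more closely spaced, stronger pulses. These attenuate the signal more for a given radius, which the old configuration reads as larger axons.

Start by obtaining the actual pulse duration δ, separation Δ, gradient amplitude and ramp times for both software versions. Standard DICOM fields often omit these, so ask the site physicist or sequence author. In the long-pulse limit at fixed b, the radius is inflated by the fourth root of the old δ(Δ − δ/3) divided by the new. If that matches the phantom step, you have your explanation. Refit the phantom with each session's true timings, confirm that the step disappears, and then do the same for controls and patients.

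If the timings are unchanged or explain only part of it, check the reconstruction next. New coil combination, filtering or denoising can lower the noise floor, steepening the high-b decay and raising the radius. Compare noise maps and highest-shell signals, estimate noise separately for each session, and check that intensity scaling is consistent across shells. Any saved raw data can be reconstructed identically. Also ask whether the gradients were recalibrated, which would show as a diffusivity step in a water phantom at matched temperature. The echo time itself changes compartment weighting, but a small change is unlikely to affect phantom and brain alike.

Should a step remain, estimate it from controls scanned on both sides and include software version in a mixed model of log radius. Group differences in change should remain testable if both groups span the update, although absolute change will be less certain. Avoid transferring the phantom's correction directly to tissue, and record the timings with every future session.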